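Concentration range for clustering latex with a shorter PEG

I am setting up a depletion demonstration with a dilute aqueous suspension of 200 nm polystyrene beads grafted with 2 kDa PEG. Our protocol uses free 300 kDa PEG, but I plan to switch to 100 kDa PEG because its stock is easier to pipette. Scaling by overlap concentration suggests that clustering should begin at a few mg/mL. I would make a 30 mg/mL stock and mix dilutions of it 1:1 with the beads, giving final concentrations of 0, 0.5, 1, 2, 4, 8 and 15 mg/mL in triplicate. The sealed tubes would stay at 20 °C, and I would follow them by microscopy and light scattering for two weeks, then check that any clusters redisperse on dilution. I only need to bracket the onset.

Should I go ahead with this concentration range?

A 100 kDa PEG coil has a radius of gyration of roughly 15 to 18 nm, which puts overlap at about 7 to 12 mg/mL. Overlap alone doesn't set the onset, though, because what counts is the attraction between two beads. For 200 nm beads in contact, the shared depletion volume is around 200,000 cubic nanometres, and 1 mg/mL supplies about six coils per million cubic nanometres. That gives a well depth of about 1 kT per mg/mL. Dilute beads generally need several kT to cluster, so I would expect the onset at around 3 to 8 mg/mL. Above overlap the depletion layer shrinks, but the osmotic pressure rises steeply, so your top concentration should give something like 10 kT or more.

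The grafted layer is the main reason a shorter depletant might disappoint, since free coils can partly penetrate a soft brush. However, 2 kDa PEG makes a layer only a few nanometres thick, against an attraction reaching about 30 nm. It should shift the onset modestly while keeping the polystyrene surfaces far enough apart for clustering to be reversible. Residual charge could also push the onset upward, but if your medium already permits clustering with 300 kDa PEG, I would expect the top of your series to leave enough room.

Slow kinetics are unlikely to give you a false negative. At 15 mg/mL the solution should be only a few times as viscous as water, and even at a bead volume fraction of 0.01%, each bead meets another within about a minute. Two weeks is generous, even allowing for slower nucleation near the threshold. Single beads settle only about 0.1 mm per day, so gravity should not mimic clustering, and your polymer-free tubes will show that baseline. The extra viscosity will inflate apparent sizes if you use dynamic light scattering with water's viscosity, but your microscopy will distinguish that from real clusters, and the dilution test will identify irreversible aggregation.

I am fairly confident that you will see dispersed beads at the low end and clusters at the high end, and twofold steps are fine for bracketing the change. Go ahead with the range as written.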